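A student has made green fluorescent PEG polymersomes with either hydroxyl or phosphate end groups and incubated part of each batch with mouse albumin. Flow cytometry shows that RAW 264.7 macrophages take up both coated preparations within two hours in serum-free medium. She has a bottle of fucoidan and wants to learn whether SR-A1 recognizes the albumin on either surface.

Most people would first add fucoidan to cells receiving coated particles and look for a drop.

**1. Why might that comparison mislead her?**

At saturation, fucoidan can make these cells take up more protein-free polymersomes, whether neutral or anionic. That gain can offset the loss from receptor blockade, making real recognition look weak or absent. Its mechanism is unknown, and evidence is limited to one cell line and polymer family, so she must measure its size herself.

**2. What should she run and calculate?**

Each surface needs four conditions: bare with vehicle, bare with fucoidan, coated with vehicle and coated with fucoidan. Washing the cells and omitting serum keeps the bare particles uncoated. She should titrate on both forms up to saturation, including a 30-minute pretreatment at 2.5 mg/mL, because lower doses may miss inhibition.

Within each biological replicate, she subtracts matching cell-only backgrounds and calculates R = median fluorescence with fucoidan / median fluorescence with vehicle. She then tests the interaction between coating and fucoidan on log fluorescence. R(coated)/R(bare) summarizes the contrast, but it assumes equal enhancement and is not a validated measure of receptor-mediated uptake.

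**3. What would justify a conclusion about SR-A1?**

She should read the bare result first. If it rises, a fall with coated particles supports albumin recognition, a flat response may conceal blockade, and a similar rise gives no evidence of recognition.

She should then check viability and surface SR-A1 at her chosen dose. Circular dichroism will show whether the albumin has unfolded, which polarity cannot reliably predict. Zeta potential matters especially for the phosphate particles, because albumin can increase their uptake simply by shielding charge. Finally, naming SR-A1 requires knockdown or a blocking antibody, since fucoidan also binds other targets.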